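# Cross-talk between an engineered receptor and its parent's ligand

In mammalian cells coexpressing an abscisic acid (ABA) receptor and a relative engineered for another ligand, micromolar cell-permeable ABA (ABA-AM) can weakly activate the engineered receptor too. Anyone treating the two as independent switches may trigger both with one input.

This occurs in COS-7 cells with PYR^Mandi, which responds to mandipropamid and shares its binding partner, ABI, with the ABA receptor PYL. At 5 µM, ABA-AM weakly induces ABI binding to the engineered receptor, whereas mandipropamid does not detectably activate PYL.

The engineered pocket may retain some affinity for ABA. Alternatively, the engineered receptor may associate with ABA-bound PYL–ABI complexes.

In general, insensitivity in one assay and dose range does not guarantee it in another. With any engineered receptor and its parent's ligand, include wrong-ligand controls in both directions. They cost only a few wells. The existence, direction and size of a leak shouldn't be assumed for other pairs, and expression level and exposure time may shift the usable dose.

## Procedure

1. For the ABA and mandipropamid pair, start with 200 nM ABA-AM. In COS-7 cells, that dose keeps off-target binding below a tenth of complete binding and still recruits ABI to PYL within ten minutes. It is a workable dose, not an established threshold, and its cost in intended binding is uncertain.
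2. Check selectivity at your working dose and exposure time. Express each receptor separately, anchored to a cellular structure, with fluorescent ABI. Compare recruitment after vehicle, the intended ligand and the wrong ligand. If the wrong ligand matches vehicle, confirm this in your final readout with both receptors present.
3. If the wrong ligand recruits ABI, first try lowering its dose, and confirm that enough intended recruitment survives.
4. To shuttle ABI between destinations, anchor the two receptors to different structures. One workable sequence is 200 nM ABA-AM for 10 minutes, 20 µM of the antagonist PANMe (revABA) for 25 minutes, then 200 nM mandipropamid for 10 minutes. This gives selective shuttling in COS-7 cells, although weak cross-activation remains, and shuttling also works in HEK cells. Do not assume that the mandipropamid step is reversible.

## Choosing a system

The usual approach is right when you use either system alone. Without added ABA, this leak cannot arise, and without the engineered receptor, it gives no reason to cap ABA-AM at 200 nM. The gibberellin system, which uses a different receptor and partner, shows no detectable cross-talk with the mandipropamid system.

Keep the related pair if some dose gives enough intended recruitment with a leak your experiment can tolerate. Otherwise, replace ABA with the gibberellin system, giving up ABI as the shared partner.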